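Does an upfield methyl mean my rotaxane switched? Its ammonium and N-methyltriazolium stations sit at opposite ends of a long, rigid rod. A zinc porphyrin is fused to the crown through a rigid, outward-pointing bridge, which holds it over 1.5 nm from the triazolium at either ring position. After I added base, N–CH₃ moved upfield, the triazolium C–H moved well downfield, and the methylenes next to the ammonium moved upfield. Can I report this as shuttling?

Yes, those changes are the normal signature of a crown leaving the ammonium and encircling the triazolium.

A porphyrin changes the expectation when flexibility lets it reach the vacant triazolium. In such molecules the protonated form probably folds and shields the methyl, so breaking the contact on deprotonation sends that signal downfield. Your rod and bridge keep the porphyrin distant in both states. There is no such contact to break, and you can interpret the spectrum as you would for an undecorated shuttle.

The methyl moves upfield because the arriving crown shields it. The triazolium C–H moves downfield because it hydrogen-bonds to the crown oxygens. The methylenes move upfield because their nitrogen has lost its charge and the ring has departed. All three observations agree.

For the report, tabulate each change as the deprotonated shift minus the protonated shift, using the same solvent and temperature. Then add acid and check that the starting spectrum returns. If it does, you can also describe the shuttling as reversible.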